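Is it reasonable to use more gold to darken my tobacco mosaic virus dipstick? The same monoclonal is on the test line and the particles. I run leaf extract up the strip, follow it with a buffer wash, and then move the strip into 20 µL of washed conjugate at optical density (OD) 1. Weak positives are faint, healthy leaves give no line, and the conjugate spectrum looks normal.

Go ahead and raise the conjugate, comparing OD 1, 2, 4, 6 and 8 at 20 µL on duplicate weak positives and healthy extracts. Keep the strongest line with clean blanks.

Extra detector can weaken same-antibody tests when it meets the antigen first and covers the sites needed for capture. Your virus is already captured, and the strip washed, before any gold arrives, so that cannot block capture here. Expect more color until binding saturates or background rises. Useful doses differ between labs, so confirm your choice with a sample dilution series.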